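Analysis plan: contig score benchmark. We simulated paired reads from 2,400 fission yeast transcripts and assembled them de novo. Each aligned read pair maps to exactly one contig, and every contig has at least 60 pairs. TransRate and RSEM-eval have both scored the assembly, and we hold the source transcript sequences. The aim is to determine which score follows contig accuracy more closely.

Use one Spearman correlation per tool, calculated over all matched contigs.

We will pair contigs with source transcripts by reciprocal best alignment and count unmatched contigs separately. Accuracy will be F = 2PR/(P + R), where P is correct bases over contig length and R is correct bases over transcript length. Ties will receive average ranks. We will report the contig count, both correlations, and their difference with a paired bootstrap interval.

A single comparison can mislead when an assembly has contigs contained in longer ones. The scorers divide shared reads probabilistically, so an accurate but redundant contig can lose its reads and fall to the bottom score. Enough such contigs can decide which tool leads, and results must then be given with and without them. In this assembly, each aligned pair has only one destination and every contig is supported. No contig can lose reads to another, so a second, filtered analysis is unnecessary.

If the interval excludes zero, we will name the tool with the higher correlation as the better guide for this assembly.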